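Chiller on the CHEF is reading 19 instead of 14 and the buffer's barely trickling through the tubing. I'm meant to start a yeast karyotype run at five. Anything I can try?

Fix the flow first, because poor circulation probably explains the temperature too. Switch off the chiller but leave the pump running, and make sure the high voltage is off before reaching in.

- Ice in the heat exchanger is my first bet, especially if the chiller was started before the pump. If flow picks up after 15 to 20 minutes without cooling, that was it.
- While you wait, look for kinks, loose connectors and trapped air. Check that there's about 2.2 litres of buffer, then briefly run the pump at full speed to clear bubbles.
- If it still trickles, suspect agarose scraps. Drain the tank, clear the outlet and connectors, and flush with water.
- If the lines are clear, run the pump alone from a beaker of water. Weak flow then means the pump needs attention or swapping.

Once flow is back to around 0.75 to 1 litre a minute, restart the chiller and allow 30 minutes to reach 14 °C. Chill spare buffer in the fridge now to speed that up. If it stays warm with good flow, check the vents for dust and compare the reading with a thermometer.

Start at five if flow and temperature hold steady. Otherwise, keep the plugs at 4 °C and postpone or borrow a unit, since the buffer will get much hotter under voltage.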